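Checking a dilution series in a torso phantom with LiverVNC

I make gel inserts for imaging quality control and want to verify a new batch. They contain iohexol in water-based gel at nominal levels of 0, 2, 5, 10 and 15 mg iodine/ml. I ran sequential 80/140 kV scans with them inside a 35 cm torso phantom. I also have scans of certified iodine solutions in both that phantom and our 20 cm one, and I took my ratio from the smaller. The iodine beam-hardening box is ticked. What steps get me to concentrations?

Best answer: Your setup is the intended one, so leave the box ticked and keep the ratio from the small phantom.

The time to worry is when someone repurposes LiverVNC for calcium. Its size adjustment follows iodine, whose ratio is more sensitive to diameter than calcium's. At torso size, sequential scans then leave some calcium unsubtracted and report around four fifths of the true amount, while split-filter scans can hit either HU limit. Those users have to measure how their ratio moves with size, since it can go up with the first technique and down with the second.

Iohexol gets its contrast from iodine, so the adjustment matches your material. Proceed as follows.

1. Confirm that your entered ratio is the slope of 80 kV HU against 140 kV HU for the certified solutions at 20 cm. The software carries that value over to the larger diameter. Entering the 35 cm slope would allow for size a second time.
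2. Check that the two acquisitions line up and that the basis materials suit a water-like background.
3. Process the torso scans of the gels and the certified solutions with identical settings.
4. Put a region in the middle of each insert, avoiding walls and bubbles, and average the iodine reading over several slices.
5. Plot measured against certified concentration for the reference solutions. This shows how accurate your scanner is at that size.
6. Make the same plot for the gels against their nominal values, and apply your usual batch tolerance.
7. Look at the virtual non-contrast images, where every gel should be close to the iodine-free one.

If the certified solutions read correctly and one gel does not, look first at how that gel was diluted and mixed.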